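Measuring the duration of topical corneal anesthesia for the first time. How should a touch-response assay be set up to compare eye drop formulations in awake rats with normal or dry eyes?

Use a Cochet-Bonnet esthesiometer in lightly restrained rats habituated for three to five days, starting with about eight per group.

- Find each baseline by touching the central cornea perpendicularly, shortening from 60 mm in 5 mm steps until two of three touches produce a blink. Avoid lashes and whiskers.
- Give 10 µL of coded formulation to one eye, with vehicle and 0.5% proparacaine as controls.
- Retest every five minutes to 30 minutes, then every ten until two consecutive readings return to baseline. Space readings further for long-acting formulations.
- Randomize formulation order, allowing at least 48 hours between sessions.

Compare recovery time against each eye's own baseline, since dryness alters sensitivity. Count only blinks that begin during filament pressure, as dry eyes blink more spontaneously and, early after gland excision, may blink on release despite not responding to the press. Finish with fluorescein because abrasions change drug penetration.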